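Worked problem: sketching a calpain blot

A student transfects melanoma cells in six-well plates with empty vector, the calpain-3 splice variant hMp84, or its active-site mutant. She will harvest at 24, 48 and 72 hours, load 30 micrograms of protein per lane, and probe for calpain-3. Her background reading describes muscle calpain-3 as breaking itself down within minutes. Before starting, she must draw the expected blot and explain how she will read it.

A quick sketch showing a shredded wild type beside one heavy mutant band would greatly exaggerate the difference. The mutant loses its catalytic activity but keeps the sites that other enzymes can cut. Moreover, a splice variant need not autolyze as fast as the muscle isoform.

At 24 hours, she should draw substantial, roughly equal 84 kDa bands in both construct lanes. Beneath them belong matching fragments, including a prominent one near 60 kDa, equally dark or somewhat lighter in the mutant. Essentially only the wild type causes cell loss and detachment, so its later signal may survive only in floating cells, which she should collect separately.

Because this expectation rests on limited qualitative evidence, she should calculate each lane's cleaved fraction, fragments / (fragments + full-length). Equal fractions implicate other proteases, a partial fall in the mutant suggests mixed processing, and lost fragments indicate dependence on the construct's activity. A parallel sample lysed directly in denaturing buffer checks for extraction damage, while a substrate assay establishes whether the mutation worked.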